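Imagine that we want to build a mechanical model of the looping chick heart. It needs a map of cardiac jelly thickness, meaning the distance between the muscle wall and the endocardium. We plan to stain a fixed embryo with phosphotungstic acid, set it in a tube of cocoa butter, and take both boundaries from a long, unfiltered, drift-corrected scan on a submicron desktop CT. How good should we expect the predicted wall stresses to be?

They could be badly wrong, because your inner boundary is just one cell thick. Scan that tube bare and the layer can come out fainter, fuzzier and more collapsed. Misplace it, and the error passes into thickness and then into stress. Drift correction only repositions images, so it cannot rescue a changed shape.

Give your 4 mm straw three layers of aluminised Mylar, roughly 120 μm overall. It probably works by turning away radiant heat from the source. It also filters X-rays, so wrap first and set the exposure second. Leave drift correction running.

Then take two spares and scan each both ways, with the same settings and opposite orders. If wrapping improves sharpness and signal in both, keep it. If whichever comes second looks worse, suspect accumulated damage.

Now, does a clearer boundary give you the original geometry? No. The embryo still shrinks and its lumen still collapses, possibly during staining or another preparation step. So use wrapped CT to identify the layers, and build your model's geometry from confocal images taken before that preparation.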